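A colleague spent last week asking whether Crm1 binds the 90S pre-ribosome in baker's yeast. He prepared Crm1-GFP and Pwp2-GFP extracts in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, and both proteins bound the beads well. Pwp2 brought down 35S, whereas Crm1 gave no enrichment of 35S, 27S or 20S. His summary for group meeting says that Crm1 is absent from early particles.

The summary goes beyond the data. Crm1 exports pre-40S and pre-60S particles, and a purification that misses both cannot exclude another partner. Pwp2 gives false reassurance here, since this buffer can retain an assembly factor's particles while losing all of Crm1's.

He should make one fresh extract and run his original formulation beside the following: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease and RNase inhibitors. Each 250 µl of extract, containing 15 A260 units, receives 500 µl of buffer, with NP-40 Alternative brought to 0.2% overall. Two hours on 25 µl of anti-GFP beads at 4°C are followed by four washes in the same buffer and detergent. A fifth goes to the western and the remainder to RNA extraction.

He should then see 35S, 27S and 20S over an untagged sample, while Pwp2 stays restricted to 35S and 23S. He needs no GTP-locked Ran, and the EDTA will not prevent recovery. Support for the recipe is limited and does not single out an ingredient, so he should adopt all of it.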